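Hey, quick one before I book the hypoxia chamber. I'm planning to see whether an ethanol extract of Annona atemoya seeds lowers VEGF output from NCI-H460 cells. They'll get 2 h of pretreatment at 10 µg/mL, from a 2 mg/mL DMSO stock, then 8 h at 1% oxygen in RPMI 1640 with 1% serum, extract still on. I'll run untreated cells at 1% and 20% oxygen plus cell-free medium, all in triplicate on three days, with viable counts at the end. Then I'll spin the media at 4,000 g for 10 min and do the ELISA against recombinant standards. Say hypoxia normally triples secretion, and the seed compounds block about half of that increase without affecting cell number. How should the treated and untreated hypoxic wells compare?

Starting at the cells, your 1:200 dilution puts 0.5% DMSO in the treated wells and none in their comparators, so any solvent effect gets credited to the extract. To mimic your proposed effect, DMSO would have to cut total hypoxic VEGF output by a third. At 0.5% for ten hours in a robust line like H460, I'd expect a much smaller shift, roughly ten percent or less. That could nudge the number but is unlikely to change the reading.

Next, the VEGF has to reach the medium and stay there. Some remains on cells and matrix, particularly the longer isoforms, but VEGF121 and much of VEGF165 are soluble and reasonably stable over eight hours. The serum limits losses to plastic, and 4,000 g removes cells and debris while leaving soluble VEGF behind. Those losses should be proportionally similar in both groups. There's also no particular reason for this much extract to disrupt a washed sandwich ELISA, and your cell-free medium covers the background.

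Finally, the sample includes VEGF made during pretreatment and while the medium loses oxygen. If you keep the same medium throughout, two hours at baseline plus eight at triple the rate gives 26 units, against 18 with the extract. That ratio is 0.69 instead of 0.67, so it hardly matters, provided all wells get fresh medium at the same time.

Your treated hypoxic wells should therefore contain about two thirds as much VEGF as the untreated hypoxic wells. With normoxia set to 1, hypoxia gives 3 and hypoxia plus extract gives about 2, a drop of roughly 30–35% with similar viable counts. Go ahead and book the chamber. Adding 0.5% DMSO to the comparison wells would make the attribution cleaner, but I wouldn't expect it to change that result.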